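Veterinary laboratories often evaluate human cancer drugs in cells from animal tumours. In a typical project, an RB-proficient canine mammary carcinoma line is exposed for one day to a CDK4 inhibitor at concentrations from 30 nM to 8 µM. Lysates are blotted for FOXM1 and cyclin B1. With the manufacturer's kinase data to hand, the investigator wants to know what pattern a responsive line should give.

A responsive line may give its faintest bands in the middle of the series. Selective doses arrest cells in G1 and deplete both proteins. Higher doses may reach CDK1 or CDK2 and retain cells in G2/M, which is rich in them. Anyone expecting steady fading could mistake this for resistance.

Begin with the whole CDK profile. For an ATP-competitive drug, estimate each kinase's IC50 as Ki × (1 + [ATP]/Km), remembering that serum binding raises the required dose. Even a margin of several hundredfold can run out at micromolar concentrations. If CDK1 or CDK2 is plausibly within reach, predict a fall followed by partial recovery of some markers, and quantify replicate twofold dilutions without imposing a plateau.

Measure DNA content, RB phosphorylation and growth alongside. A rising G2/M fraction with stalled growth suggests extra targets, whereas renewed growth suggests escape or lost exposure. Activity in RB-deficient cells, and no rebound with a more selective drug, strengthen the case. Such evidence remains correlative, and constants for human enzymes are only a guide for dogs.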